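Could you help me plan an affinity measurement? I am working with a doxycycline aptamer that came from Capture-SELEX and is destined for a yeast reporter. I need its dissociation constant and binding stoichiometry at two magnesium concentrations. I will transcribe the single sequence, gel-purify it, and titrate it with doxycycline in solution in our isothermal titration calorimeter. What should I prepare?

An ordinary calorimetry experiment will answer this. The worry with capture selections arises when you search a pool for its strongest regulator, because an RNA that loads poorly on the beads may stay too rare to find. You are measuring one purified sequence in solution. It has no beads to load on and no pool to compete with, so its selection history cannot bias the fit.

Refold the RNA and dialyse it against the buffer for each magnesium concentration. Make fresh doxycycline in the matching dialysate, check the pH, and protect it from light. Doxycycline binds magnesium, so match the solutions carefully and report an apparent constant for each condition.

Measure both concentrations accurately. Aim for an RNA concentration about 10 to 100 times the expected dissociation constant, provided that gives enough heat, with about tenfold more ligand in the syringe. Subtract a titration of ligand into buffer, and fit affinity, enthalpy and stoichiometry.

Go ahead with replicate titrations at both magnesium concentrations, using the aptamer you have.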